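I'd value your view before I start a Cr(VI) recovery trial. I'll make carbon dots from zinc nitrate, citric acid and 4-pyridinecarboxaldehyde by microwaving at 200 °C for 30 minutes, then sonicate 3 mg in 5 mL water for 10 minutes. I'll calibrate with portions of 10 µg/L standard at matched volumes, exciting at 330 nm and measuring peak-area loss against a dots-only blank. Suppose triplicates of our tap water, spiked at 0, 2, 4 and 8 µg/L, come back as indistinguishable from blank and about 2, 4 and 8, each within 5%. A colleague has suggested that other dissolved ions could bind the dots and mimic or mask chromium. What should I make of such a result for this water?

These dots report chromium through lost fluorescence, and their pyridyl, hydroxyl and carboxyl groups could bind other ions too, so your colleague's idea is chemically reasonable. But an ion mimicking chromium would make the unspiked water read above the blank, and one masking it would shrink the response to your spikes. You'd have seen neither, with the tap water's ions present at their real concentrations. Cancellation is hardly plausible, since it would have to leave both the zero and the slope correct.

I'd conclude that this water causes no meaningful interference, that you can measure Cr(VI) in it at 2 to 8 µg/L within about 5%, and that its own Cr(VI) is below your detection limit.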